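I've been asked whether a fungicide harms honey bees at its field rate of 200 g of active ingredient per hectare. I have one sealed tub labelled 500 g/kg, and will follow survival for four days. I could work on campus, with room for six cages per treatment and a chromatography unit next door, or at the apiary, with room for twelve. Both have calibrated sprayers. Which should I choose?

More cages appeal, but each would inherit the same untested statement about one batch. Batches sold as identical can differ in potency, and agreement within one says nothing about that. I remember this from resistant starch assays: two enzyme lots with the same declared activity can leave very different amounts of wholemeal starch undigested, however tight the replicates.

My tub is that enzyme lot. If it's a fifth short, I'll apply 160 g/ha and may pronounce 200 safe. If it's overstrength, I'll overstate the hazard. Twelve cages would expose neither.

Campus it is, because pesticide labels really can be off by that much. I'll ask next door to assay three representative portions against a certified standard, and calculate my weighings from their answer. They'll also get a sample of each stirred solution as I load it. I'll weigh sprayed discs before, during and after the series, multiply measured deposit by measured concentration, and check that the result reaches 200 g/ha.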